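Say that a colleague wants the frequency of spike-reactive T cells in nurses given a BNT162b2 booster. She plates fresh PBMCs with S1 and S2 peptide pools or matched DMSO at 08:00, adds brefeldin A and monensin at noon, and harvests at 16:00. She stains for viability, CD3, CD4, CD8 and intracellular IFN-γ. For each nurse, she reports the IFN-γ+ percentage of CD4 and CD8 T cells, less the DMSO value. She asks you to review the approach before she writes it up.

The question for a reviewer is whether the IFN-γ+ cells in these gates recognised the peptides themselves. That becomes a concern when PBMCs from vaccinated people spend 24 hours with spike peptides. By then, most IFN-γ+ cells are bystanders, including mucosal-associated invariant T (MAIT), γδ T and NK cells. Their response depends on the peptides being present, so subtracting DMSO leaves it in, and those that fall in the CD4 or CD8 gate can raise the count.

Her cultures run from 08:00 to 16:00, which is eight hours. At that point only conventional T cells are making IFN-γ in response to the peptides, so her ordinary gates measure what she wants. She can write up the procedure as follows.

1. Plate 10^6 fresh PBMCs per well in a 96-well U-bottom plate.
2. Add the S1 and S2 pools at 1 μg/ml each. Give each nurse's control well the same final concentration of DMSO, below 1% v/v.
3. After four hours, add brefeldin A at 5 μg/ml and monensin at 2 μM to hold the cytokine inside the cells.
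4. Harvest four hours later. Stain for viability and surface markers, then fix, permeabilise and stain for IFN-γ.
5. Gate live, single CD3+ lymphocytes, and divide them into CD4+ and CD8+ cells.
6. Apply the same IFN-γ gate to the peptide and control wells. For each subset, subtract the control percentage from the peptide percentage.

The subtraction accounts for each nurse's background staining, and what remains is the frequency of T cells making IFN-γ on recognising spike. Her panel and her calculation both suit this experiment. Approve the analysis, and have her report the CD4 and CD8 frequencies as planned.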